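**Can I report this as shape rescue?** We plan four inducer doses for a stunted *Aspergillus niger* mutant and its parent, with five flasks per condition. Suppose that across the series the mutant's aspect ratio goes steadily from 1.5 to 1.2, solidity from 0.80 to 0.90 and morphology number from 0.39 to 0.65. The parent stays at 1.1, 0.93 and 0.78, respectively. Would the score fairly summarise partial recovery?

**Best answer.** The usual objection is that inducer might change pellet shape by itself, but your equally dosed parent doesn't respond.

I would pause instead over condensing two traits into one value, which understates a response whenever the traits work against each other. Morphology number behaves like (solidity/aspect ratio)^1.5. In some rescues, islands of normal hyphae make the surface ragged, and the resulting loss of solidity wipes out the credit for becoming rounder. Doses then have to be ranked on individual measurements.

Your supposed result contains no such conflict. Solidity rises and aspect ratio falls, so both approach the parent and both lift the score. Under those conditions morphology number is a sound summary. Plot it against dose with the usual intervals across flasks, and report partial, dose-dependent recovery of shape.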